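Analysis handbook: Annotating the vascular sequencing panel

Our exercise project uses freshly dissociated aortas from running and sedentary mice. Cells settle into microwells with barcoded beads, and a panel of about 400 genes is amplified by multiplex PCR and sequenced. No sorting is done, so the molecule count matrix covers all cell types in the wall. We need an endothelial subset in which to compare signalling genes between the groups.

1. Identify clear smooth muscle cells first. Their Myh11 counts are your reference for full expression.
2. Plot depth-normalised Myh11 in those cells and in Cdh5-positive candidates before filtering. Targeted amplification picks up traces, so a rule requiring zero counts could discard most or all of the endothelium.
3. If candidates are broadly but weakly positive, place a cutoff in the clear gap between the populations and keep those below it. Flag any overlap as ambiguous. Filtering still matters, because candidates at muscle strength may be contaminants or doublets.
4. Check other genes from both lineages, since one marker cannot settle identity. Retained cells should generally express endothelial Adgrf5 and Adgrl4, with little or no smooth muscle Lgr6 and Mrgprf. Confirm that your panel detects the latter pair in the reference cells. High counts for both pairs suggest a doublet.
5. Tally losses in each group, then rerun with the cutoff halved and doubled to expose fragile findings. Distrust genes that follow residual Myh11.
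6. Relax exclusion only where your plot supports it, because the evidence for this background is slight and comes from RT-PCR.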